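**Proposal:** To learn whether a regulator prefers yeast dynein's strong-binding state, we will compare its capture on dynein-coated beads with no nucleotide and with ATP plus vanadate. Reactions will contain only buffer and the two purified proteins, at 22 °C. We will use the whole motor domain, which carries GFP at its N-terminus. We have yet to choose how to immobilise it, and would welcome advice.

**Review:** Indirect capture through microtubules is the familiar objection, but these reactions contain no tubulin.

A subtler issue is that an engineered fusion is being trusted to adopt a particular conformation. Joining a carrier to helices that transmit a signal can hold them in one alignment. That happens when dynein's severed stalk is fused to seryl-tRNA synthetase: Dyn1 3015–3309 behaves as the weak register and can partly conceal a partner, so strong binding takes a graft or a cross-link.

This requires an artificial junction in the stalk, and your protein has none. Both helices run unbroken into the motor's ring, where nucleotide controls them normally. Immobilise it in the ordinary way, on anti-GFP beads, split these between your two nucleotide conditions, and compare the regulator captured per motor.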